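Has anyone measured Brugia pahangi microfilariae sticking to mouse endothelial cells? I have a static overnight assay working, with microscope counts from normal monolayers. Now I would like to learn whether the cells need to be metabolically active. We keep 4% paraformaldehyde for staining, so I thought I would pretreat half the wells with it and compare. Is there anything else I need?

You need an unfixed inactive arm. Aldehydes change the binding surface as well as killing cells. For B. malayi on human umbilical vein cells, expect roughly ten times as much attachment or more after fixation, but little change after azide. Results from different labs conflict and your species differ, so try both, treating fixation as its own surface experiment.

Find the lowest sodium azide dose that shuts down metabolism while preserving confluence, probably in the millimolar range. Apply it for two hours at 37°C, then rinse five times with warm phosphate-buffered saline. Above all, confirm inactivity and coverage both after rinsing and when the assay ends, since recovery would make attachment look passive. Check that the worms move normally, keep serum identical, and include coated wells without cells.

Compute ln(azide/live) for each independent experiment, build a 90% t interval around the mean, and exponentiate it. If it sits within a margin you chose beforehand, ongoing metabolism is dispensable. Lower binding on intact monolayers suggests that activity contributes.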